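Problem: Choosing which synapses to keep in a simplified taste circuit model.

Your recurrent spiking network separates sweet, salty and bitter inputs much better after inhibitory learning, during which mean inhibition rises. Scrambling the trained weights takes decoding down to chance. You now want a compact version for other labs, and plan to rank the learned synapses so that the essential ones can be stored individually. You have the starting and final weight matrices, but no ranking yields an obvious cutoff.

Likely cause: There may be no essential set. Scrambling can deprive strongly excited neurons of their inhibition, so it can ruin decoding even when a random circuit with enough inhibition would retain almost the whole benefit.

Fix: Test that simplest version before ranking anything. For both matrices, calculate g as inhibitory over excitatory strength, each being mean peak conductance × decay time × |resting potential − reversal potential|. Generate new weights from the starting distribution, since the final distribution would recreate the scrambling problem. Scale inhibition by g_final/g_start, leave learning off and supply the usual tastes. Adjust g if rates, interval variability, correlations or leading principal component variances differ from the trained model's.

Refit all decoders and, over several seeds, compute F = (trained − rescaled)/(trained − starting) from held-out accuracy.

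Next action: If F is near zero, distribute the random initialization recipe and one scale factor. If it is clearly positive despite comparable dynamics, resume the search for useful structure. Easy discriminations can conceal a difference, so check taste mixtures before release.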